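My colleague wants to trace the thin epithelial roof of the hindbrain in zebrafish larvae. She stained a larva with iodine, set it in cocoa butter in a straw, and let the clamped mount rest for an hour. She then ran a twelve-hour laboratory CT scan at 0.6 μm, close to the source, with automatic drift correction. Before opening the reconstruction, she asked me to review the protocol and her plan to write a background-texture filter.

The mount lacks protection from radiant heat. Her hour of rest dealt with initial settling, but the source went on warming the larva throughout acquisition. A roof one cell thick can blur, fade or sag under those conditions, and shifting projections back into register will not repair it. Any apparent gap or fold is therefore uncertain.

She should repeat with a fresh larva, sleeving the straw in a few snug layers of reflective Mylar fixed outside the viewing area. After checking that it turns freely and has equilibrated, she should compare views at one angle several minutes apart, adding film or distance if they differ. The sleeve has only qualitative support, from chick tissue, so a spare larva should be scanned sleeved and afterwards bare.

The cocoa butter should stay, and the filter can wait. Despite its crystallinity, this fat gives an even background in absorption scans at about half a micrometre, so a plain threshold may suffice. Histology should confirm the roof, and confocal images taken before staining will help reveal shrinkage.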